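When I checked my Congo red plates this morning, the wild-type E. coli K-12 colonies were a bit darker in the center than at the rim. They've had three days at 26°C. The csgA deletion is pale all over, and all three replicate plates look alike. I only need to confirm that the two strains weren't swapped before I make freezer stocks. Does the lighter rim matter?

No, the lighter rim doesn't matter. Cells in the center are older and have had longer in stationary phase to make curli and bind dye, while the growing edge lags behind. A red wild type and a uniformly pale csgA deletion on all three plates is what you'd expect if the strains are labeled correctly, so go ahead with the stocks.

1. Pick a well-isolated colony of each strain into LB and grow it overnight.
2. Mix each culture with an equal volume of sterile 50% glycerol in a labeled cryovial, handling one strain at a time.
3. Freeze at −80°C, ideally with a backup vial of each.

Photograph the plates today so that you have a reference for how each strain should look when you revive it.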